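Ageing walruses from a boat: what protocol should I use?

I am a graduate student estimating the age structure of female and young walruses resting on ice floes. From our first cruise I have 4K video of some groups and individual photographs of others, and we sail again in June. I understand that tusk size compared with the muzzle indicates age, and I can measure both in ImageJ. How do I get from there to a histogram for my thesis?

Treat the videos and photographs differently, because fine age classes depend on having several views to choose from. A seemingly perfect profile often has the tusk angled slightly out of the picture, making its owner measure too young.

1. Select animals randomly throughout each group. Dependent young tend to lie near water, so the floe edge is unrepresentative.

2. In June, shoot video or bursts of everything, aiming for 40 seconds both before and after the selection moment.

3. Above all, look through each animal's sequence before measuring, however much you like the first image. You want the tusk as near to 90 degrees from your sightline as it gets.

4. From the front, calculate tusk length over snout width. From the side, calculate tusk length over snout depth. The female minimums, given as front/side, are 0.10/0.09 for age 2, 0.27/0.36 for 3, 0.45/0.66 for 4–5, 0.65/1.05 for 6–9, 0.94/1.59 for 10–15 and 1.27/2.13 beyond 15. Use body size for calves and yearlings.

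5. When measurement fails, record 0–2, 3–5 or 6+ by appearance if you can. Expect about half of the youngest to defy fine classification, so deleting failures would distort the histogram.

6. Score some animals twice, on the first passable frame and on the best. Within each initial class, give the proportion that switched and the mean signed shift with a bootstrap interval, then pool bins that prove unreliable.

For the lone photographs, stick to the three wide bins. As a rough guide, a better view may alter one in three fine assignments but only one in twenty broad ones. Those figures are weakly established, so rely on step 6 and don't adjust your counts with them.

State in the caption that photograph ages likely lean young, with too many 3–5-year-olds per adult. A hump in the middle may include older females and is no proof of good recruitment. Even ideal footage won't cleanly separate 4–5 from 6–9, because their true ratios overlap substantially.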